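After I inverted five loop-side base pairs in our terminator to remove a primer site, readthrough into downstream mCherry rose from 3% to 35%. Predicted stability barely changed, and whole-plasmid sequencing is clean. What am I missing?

Most likely the inversions damaged the terminator itself. As few as four flipped pairs at the loop end can do that despite unchanged pairing, GC content and U tract, though tolerance may differ between terminators. The hairpin has to form in the brief time polymerase spends at the U tract, and the predicted stability of the finished hairpin doesn't capture that. I'd consider these causes, in order:

1. The hairpin itself works less effectively. The mechanism is uncertain, but inverting the loop-side pairs changes stacking and possibly the loop-closing pair, just where folding starts, and some loops strongly prefer one closing orientation. Restore the closing pair and its neighbour first.

2. The new sequence pairs with something upstream. The altered 5' arm emerges first and can be captured before its partner is made, giving you an accidental antiterminator. Fold both versions with 50 to 100 upstream bases, extending the 3' end a few bases at a time. If a competitor appears, disrupt its upstream partner or choose different stem bases.

3. You created a promoter or changed RNA processing. Either could raise mCherry without a real change in termination, which matters if the 35% comes from fluorescence alone. A different substitution should fix it.

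The quickest informative experiment is to compare both terminators behind the same promoter with potential upstream pairing partners removed. A mutant that still leaks points to the terminator itself, while rescue points strongly to competing folds. In parallel, delete the upstream promoter from the mutant. If mCherry persists above the equivalent parent control, you've made a promoter. If it's still unclear, in vitro transcription of both templates will show directly whether the terminated fraction has dropped.

For a working construct, I'd return to the original and change as few pairs as possible in the middle of the stem, keeping the loop, closing pair, stem base and U tract intact. Put the mismatches under the primer's 3' end if you can, as that is usually enough to stop priming, although proofreading polymerases can trim them. Build variants with one, two and three flips, test them beside the parent, and keep the smallest change that stops priming with readthrough still near 3%. If you don't need this particular terminator, swap in a characterised strong one such as L3S2P21, after checking it for the primer site.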